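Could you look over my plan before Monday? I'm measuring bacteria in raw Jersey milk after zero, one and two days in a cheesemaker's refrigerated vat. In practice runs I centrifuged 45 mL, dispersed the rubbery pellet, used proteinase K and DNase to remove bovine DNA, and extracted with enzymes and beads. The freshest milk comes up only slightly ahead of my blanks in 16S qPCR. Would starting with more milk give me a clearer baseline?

Keep your volume, and put EDTA in before the milk reaches the centrifuge. That rubbery material is clotted casein, which probably gets in the way of proteinase K. More milk would bring more casein.

On Monday, give each 45 mL portion 3 mL of 0.5 M EDTA at pH 8.0 plus 2 mL TE. Mix, then centrifuge at 4 °C for 20 minutes at 13,000 × g. Take off the fat, resuspend in the last 1 mL, and spin for one minute at 16,000 × g. Carry the pellet into your usual depletion in 100 µL.

You may be tempted to spin as before and give the pellet a quick EDTA soak. Even with apparently ample chelator, expect that shortcut to cost close to two cycles, or around two-thirds to three-quarters of your signal.

The gain is not widely verified, particularly for very clean milk. Before the storage series, run both orders in replicate on one fresh sample. Look for better separation from matching blanks, and dilute the templates to test for inhibition. Then use one order on all three days.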